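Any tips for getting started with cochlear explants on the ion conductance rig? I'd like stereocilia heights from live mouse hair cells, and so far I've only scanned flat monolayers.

Start with fixed tissue to learn the approach, then move to live explants. The main change from monolayers is that bundles are tall, steep and easily pushed over.

1. Use P2 to P4 mice, remove the tectorial membrane, and attach the organ of Corti flat, bundles up, with Cell-Tak or under glass fibres. A day in culture helps it adhere.
2. Image in L-15 at room temperature. Keep normal calcium, because chelators break tip links.
3. Use hopping mode with a 50 to 70 nm opening, about 200 mV and a 0.3 to 0.5% setpoint, approaching slowly.
4. Land beside the bundles and survey coarsely with 8 to 10 µm hops. Then scan one bundle over about 8 × 8 µm, with hops at least 2 µm above its height. Inner hair cells are easier because their stereocilia are thicker.
5. Refine to 30 to 50 nm pixels over the tips, including some apical surface as your height reference. Correct for tissue tilt, and remember that leaning stereocilia read short.

Streaks or heights that change on rescanning usually mean contact, so raise the hop and slow down. Replace explants that bleb, and record age and cochlear position, since both strongly affect height. If the shorter rows stay hidden, confocal imaging of phalloidin-stained tissue is a useful fallback.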